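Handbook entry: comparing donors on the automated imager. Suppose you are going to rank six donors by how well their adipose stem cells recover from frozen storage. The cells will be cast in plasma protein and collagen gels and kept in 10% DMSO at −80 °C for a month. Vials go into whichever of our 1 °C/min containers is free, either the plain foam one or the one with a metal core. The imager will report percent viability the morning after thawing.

Two kinds of container are in use, so a container difference could pass for a donor difference. Cooling times can differ threefold under one rating. These constructs look equally viable next day, yet those from the faster container have roughly triple the dead fraction by 96 hours.

1. Log a medium-filled dummy vial in each loaded container, and repeat. Look for about 30 minutes or somewhat longer between −10 and −40 °C, which approximates the rating.
2. Run a pilot before committing donor material. If one container is much faster, split a single batch between them, since cooling speed is not a proven cause and batches may differ.
3. Image Hoechst 33342 (all nuclei) and TO-PRO-3 (dead nuclei) at 24 and 96 hours beside unfrozen gels, to catch late death and flat cell numbers.
4. Measure the gels, because shrinkage inflates density.
5. Assay IL-8 at both times, because secretion separates the containers before viability does.
6. Freeze every donor in one container that gives a stable dead fraction, rising numbers and accumulating secretion. Rank them at 96 hours.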